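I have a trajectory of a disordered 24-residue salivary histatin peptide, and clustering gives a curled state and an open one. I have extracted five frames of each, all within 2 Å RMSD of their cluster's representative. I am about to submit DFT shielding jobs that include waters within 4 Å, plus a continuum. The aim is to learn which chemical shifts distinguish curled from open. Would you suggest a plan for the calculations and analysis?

Change one thing before submitting: take the waters out of the shielding jobs. Each frame traps them in different positions, and with only five frames that variation will probably bury most of the contrast you want. Your amide protons will come out too low without them, but an offset shared by both states cancels.

Keep the shell, frozen, only for a PM7 relaxation. Put the stripped structures through SPARTA+ or UCBShift-X first, since these cheap tools may well beat DFT at separating your states. Then run GIAO at ωB97X-D3/cc-pVDZ in COSMO with ε = 78.4.

From each state's mean and standard deviation s, compute S = |mean_curled − mean_open| / √[(s_curled² + s_open²)/2]. Do this for all nuclei, because you cannot pick winners by atom type. Expect only a minority to pass 3.29, and trust most those on which methods agree. Flag any amide that gains an internal hydrogen bond on curling, as its offset may change.

Other groups have had mixed results, so run a few hydrated fragments too and see whether their spread grows.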